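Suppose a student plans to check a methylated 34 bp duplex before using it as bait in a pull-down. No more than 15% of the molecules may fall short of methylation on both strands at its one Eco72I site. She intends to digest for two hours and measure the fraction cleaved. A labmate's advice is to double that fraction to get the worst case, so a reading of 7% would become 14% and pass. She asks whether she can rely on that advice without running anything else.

No, she can't. Her labmate is right that the reading needs correcting, but she has to measure the factor.

Here is what she can count on. When short duplexes spend 16 hours at 37 °C with 1.8 units of Eco72I per pmol, bare sites are cleaved completely and sites methylated on both strands are nearly immune. A lone methyl group, on either strand, gives partial protection, so some defective bait escapes detection. Doubling assumes that exactly half escapes. Half is only a rough figure even for that digest, and it can't be carried over to two hours.

See how much depends on it. Let h be the proportion of hemimethylated DNA cleaved. Total cleavage, C, is about N + hH, with N and H standing for the unmethylated and hemimethylated proportions, so the worst case is C/h. If h were 0.7, her 7% would mean at most 10%. If h were 0.35, it could mean 20%. The same band would pass or fail.

What should she do? First, she orders each strand with and without 5-methylcytosine at the central CpG and anneals all four pairings. Second, she digests those beside her bait and its unmethylated equivalent, using the 16-hour conditions and the same units per site in every tube. Third, she runs them on 20% polyacrylamide with 8 M urea, verifies that no unmethylated DNA survives, and reads h from the two mixed pairings. If they differ, the smaller value gives the safer limit.

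Should she want to use native gels, she must compare her controls with and without urea. The cleaved molecules might only be nicked, and if cleavage shows up only with urea, that is the gel she needs. If the bait has an MspJI site, she can also use 0.45 units of MspJI per pmol to confirm that methylation is present, though that doesn't establish it on both strands.

So she orders the four oligonucleotides, digests overnight, and starts the pull-down only if her measured C/h is 15% or below.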